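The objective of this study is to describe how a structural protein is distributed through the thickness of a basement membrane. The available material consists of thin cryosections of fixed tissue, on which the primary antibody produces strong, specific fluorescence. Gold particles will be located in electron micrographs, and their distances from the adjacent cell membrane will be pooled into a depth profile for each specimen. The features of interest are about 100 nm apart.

Conventional detection with a gold secondary risks yielding too few particles for a profile, since fluorescence does not establish that gold conjugates can penetrate tightly packed matrix. Profiles will therefore come from sections treated successively with primary, unconjugated bridging antibody, and gold directed against the bridge's host species. The bridge may supply more numerous and accessible attachment points, and its estimated extra reach of up to 10–15 nm is acceptable at this spacing. Because supporting evidence is narrow, particles per membrane length will first be compared with two-layer, no-bridge and no-primary controls.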